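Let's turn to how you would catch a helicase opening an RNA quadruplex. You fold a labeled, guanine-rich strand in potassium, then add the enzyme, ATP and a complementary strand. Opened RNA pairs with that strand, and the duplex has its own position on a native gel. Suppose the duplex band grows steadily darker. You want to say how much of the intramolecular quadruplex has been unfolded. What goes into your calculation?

The whole lane goes in. Guanine-rich RNA can also build quadruplexes from several strands, and once those are opened and trapped, their product looks exactly the same.

We know this matters for NS3 helicase with a short-loop model RNA in potassium. You get lots of duplex, the multistrand band weakens, and the intramolecular band doesn't measurably budge. Can you subtract the problem away with a trap-only control? No, because NS3 breaks up more of the multistrand form than the trap does. We can't assume that every enzyme and RNA behave this way, so here is how you read yours.

Start at time zero, with and without helicase. Total every RNA band in each lane, even the slow ones, and convert each to a fraction. Now ask how far the intramolecular fraction falls, and compare that with trap alone. If duplex reproducibly gains more than that band loses, another species is paying the difference. If the band is flat, say "no detectable net intramolecular unfolding." Claim as much unfolding as the fold's own band gives up.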